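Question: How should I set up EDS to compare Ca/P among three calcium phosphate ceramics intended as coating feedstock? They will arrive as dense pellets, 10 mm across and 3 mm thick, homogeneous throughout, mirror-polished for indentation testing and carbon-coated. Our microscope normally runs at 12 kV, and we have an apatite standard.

Best answer: Charging is the usual worry with ceramics, but your carbon film will handle it once grounded to the stub.

What I'd ask of any ratio measured from above is whether the beam meets uneven ground or more than one layer. Rough anodized calcium phosphate coatings can read up to about 0.5 higher face-on than in section. Thin ones blend signals from different depths, while on thick ones, deposits or absorption of phosphorus X-rays by protrusions may be responsible.

All those explanations need either relief or a composition that changes with depth. Your pellets are polished and homogeneous, so they have neither, and cutting one would only expose an equivalent surface.

Measure them face-on at 12 kV. Collect spectra from several separate areas, run the standard under the same conditions, and report the mean and spread of atomic Ca/P.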